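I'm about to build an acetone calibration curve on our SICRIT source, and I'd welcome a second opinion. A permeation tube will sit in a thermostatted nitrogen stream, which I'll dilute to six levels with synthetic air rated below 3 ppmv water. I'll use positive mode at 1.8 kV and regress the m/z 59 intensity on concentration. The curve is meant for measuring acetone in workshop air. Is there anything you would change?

I would add a water bubbler. With air that dry, your standards will give mostly fragments, whereas ordinary workshop air typically gives intact MH⁺, so the curve would not transfer. Send 850 sccm of carrier through pure water, keep the total near 1100 sccm, and let it equilibrate for 8 minutes or longer. Keep the flows fixed as far as possible and match the final humidity at every level. Any gain in precision has yet to be quantified, so judge that from replicates. Measure workshop samples through the same line, adjusted to the standards' humidity.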